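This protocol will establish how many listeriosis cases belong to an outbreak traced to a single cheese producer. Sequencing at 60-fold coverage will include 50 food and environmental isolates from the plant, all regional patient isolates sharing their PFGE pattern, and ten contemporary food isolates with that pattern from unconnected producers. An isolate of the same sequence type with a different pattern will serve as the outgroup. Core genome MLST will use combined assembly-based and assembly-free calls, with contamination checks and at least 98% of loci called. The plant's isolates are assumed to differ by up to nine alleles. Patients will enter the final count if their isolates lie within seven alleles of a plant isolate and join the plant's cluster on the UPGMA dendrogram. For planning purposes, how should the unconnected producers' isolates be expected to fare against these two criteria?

These ten isolates come from unconnected producers, but does that make them genetically distant? They were chosen for sharing the outbreak's PFGE pattern, which enriches for close relatives. PFGE is coarse, so a shared pattern can conceal dozens of allele differences. However, the Listeria core genome changes slowly, on the order of an allele a year or less, and strains persist in premises and travel with ingredients and equipment. Two producers with no present connection can harbor nearly identical descendants of one strain.

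I am not much worried about technical error. Sixty-fold coverage, two calling methods and contamination checks should keep false alleles rare, and calling at least 98% of loci leaves little room for missing data to conceal differences. A close match would probably be real.

How demanding is the first criterion? The plant's own isolates span up to nine alleles, which suggests a population with years of diversification behind it, possibly some of it before arrival. An outside isolate need only fall within seven alleles of any one of 50 isolates. It could therefore qualify while lying well over seven from most of them, and a relative from the same recent ancestor could readily do so.

The dendrogram adds little protection, because UPGMA uses those same allele distances. An isolate about as close to the plant's isolates as they are to each other will tend to join them. The outgroup may sit reassuringly far away, but its different pattern means that it does not test discrimination among the closest relatives. If another producer's isolate passes, a patient infected by that producer's food could pass too, inflating my count.

I will therefore plan for some of the unconnected isolates to meet both criteria, even though many may fail. I cannot predict the number with confidence without knowing how widespread this lineage is, and even ten failures would leave a passing rate of about a quarter statistically possible. I will examine those ten before fixing the case definition, and require exposure evidence before calling a genomic match a confirmed case.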